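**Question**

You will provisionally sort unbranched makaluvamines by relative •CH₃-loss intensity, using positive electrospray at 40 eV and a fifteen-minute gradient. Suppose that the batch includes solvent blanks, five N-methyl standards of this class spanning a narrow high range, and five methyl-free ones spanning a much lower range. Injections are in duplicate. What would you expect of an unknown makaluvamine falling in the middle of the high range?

**Model answer**

Structure is being inferred after a reactive step, which can introduce features that were originally absent. A cell lysate does this when it adds phosphates to a protein it was only meant to synthesise. Likewise, collisions can make methyl-free pyrroloiminoquinones lose •CH₃ and CH₄, apparently by core rearrangement, so the mere presence of either loss cannot establish N-methylation.

To spoil this sorting, though, loss from the core would have to rival loss from methylated compounds in intensity. Several standards of each kind, from the same class and under the same conditions, separate cleanly. That is the circumstance in which intensity is usable.

I would therefore expect the unknown to be N-methylated, place it provisionally in that group, and sort the remaining makaluvamines as planned.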